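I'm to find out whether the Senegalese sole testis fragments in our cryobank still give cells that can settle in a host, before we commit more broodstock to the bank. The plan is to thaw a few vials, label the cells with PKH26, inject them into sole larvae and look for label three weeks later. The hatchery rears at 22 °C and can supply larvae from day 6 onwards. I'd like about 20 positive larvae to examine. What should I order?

First I need to book larvae that are just beginning metamorphosis, which at 22 °C means about 10 days after hatching and 5.2 mm. Taking them on day 6 would get me started sooner, but it would cut incorporation by more than half, and I could end up condemning a sound bank. Letting the job slip to day 16 or 20 would do the same.

At onset I can expect label in roughly a quarter after three weeks. Allowing five larvae per positive, I should inject about 100, each with about 13 nL intraperitoneally. I'll rear them at 20 °C beside uninjected siblings, whose survival they should match.

Then I'll fix in Carnoy's solution to avoid fixative autofluorescence, divide the number with abdominal label by the number injected, and record survival separately. Label alone won't tell me that germ cells have reached the gonad or will make gametes, so I'll section some positives and report where the cells lie.

My order is 100 larvae at the onset of metamorphosis, plus siblings for controls.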